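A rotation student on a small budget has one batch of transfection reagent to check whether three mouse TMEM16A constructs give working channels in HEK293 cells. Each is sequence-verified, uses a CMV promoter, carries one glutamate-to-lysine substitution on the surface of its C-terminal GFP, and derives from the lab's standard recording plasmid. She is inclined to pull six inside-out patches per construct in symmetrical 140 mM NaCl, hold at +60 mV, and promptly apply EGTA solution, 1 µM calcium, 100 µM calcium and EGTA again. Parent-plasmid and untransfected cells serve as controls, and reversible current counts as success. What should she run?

A glutamate-to-lysine substitution changes the charge by two units on the surface of a tag attached to a channel subunit of nearly a thousand residues. It lies outside the pore and calcium-binding sites, and a single surface change is unlikely to unfold GFP or cause aggregation. With verified sequences in an established recording plasmid, all three constructs will probably work.

Detection should have a wide margin. A TMEM16A channel conducts a few picosiemens at most, giving roughly 0.1 to 0.2 pA at +60 mV, but patches from CMV-driven cells commonly hold hundreds or thousands of channels. The expected tens to hundreds of picoamperes compare with about 12 pA of steady leak through a 5 GΩ seal. Symmetrical NaCl puts reversal near zero, leaving the full 60 mV as driving force. At that voltage, 1 µM calcium should activate substantially, and 100 µM should reveal even a channel with much reduced sensitivity.

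Rundown is a risk after excision, especially in high calcium, but it generally develops over tens of seconds to minutes, whereas activation is about as fast as the solution exchange. It could distort the ratio between the two calcium responses, yet is unlikely to erase a promptly measured current. A deteriorating seal would fail the return to EGTA, and endogenous calcium-activated currents would appear in untransfected patches. An occasional patch may be silent because it has formed a vesicle or come from a poorly expressing cell. Even if half failed independently, all six would fail only about once in 64 tries, and the parent plasmid would expose a general transfection or solution problem.

She should run the experiment as proposed, with six patches per construct and both controls. Reversible calcium-dependent current clearly above that of untransfected patches is enough to call a construct functional.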